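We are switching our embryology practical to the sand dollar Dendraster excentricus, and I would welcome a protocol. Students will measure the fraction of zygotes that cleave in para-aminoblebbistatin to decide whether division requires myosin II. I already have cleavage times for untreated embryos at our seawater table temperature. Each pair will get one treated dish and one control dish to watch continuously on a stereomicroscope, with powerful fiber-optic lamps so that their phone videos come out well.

The most important change is to keep the treated dishes dark. In purple sea urchins, 5–7 minutes of intense white fiber-optic light can undo this block without washout, even though the drug is called photostable. Students could watch treated embryos divide and conclude that myosin is unnecessary. The evidence is qualitative and limited to that species, so rehearse these steps with your sand dollars.

1. Prepare 100 µM drug by adding stock to rapidly vortexed calcium-free seawater. Half that concentration permits substantial furrowing in urchins. Make a matching solvent control.
2. Begin treatment well before cleavage. The lead time for purple urchins is about 60 minutes, so shorten it if your embryos develop faster. Confirm that the dose blocks division in darkness.
3. Cover treated cultures with foil and leave them on the seawater table, away from the microscopes. Let students film the controls to establish timing.
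4. For each observation, remove 200–300 µL of treated culture, view it briefly with weak transmitted light, and discard it. Mild elongation, a flattened equator or two nuclei need not mean that the block has failed.
5. After the controls divide, fix unexposed embryos under dim light. Students can count these at any brightness, recording furrowed and fully divided cells separately as fractions of the total.
6. To test release, photograph a small live sample, light it at full power for 5–7 minutes with the drug still present, and photograph it again. If sand dollars respond like urchins, constriction will start promptly and may go to completion. Do this soon after the controls cleave, since nuclear cycles continue.
7. Compare that sample with treated siblings kept dark at the same temperature. Monitor the water, because drug inactivation is only inferred and lamp heat may contribute.
8. Try several exposures with the classroom lamps, distances and volumes, then put a safe viewing time on the handout.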